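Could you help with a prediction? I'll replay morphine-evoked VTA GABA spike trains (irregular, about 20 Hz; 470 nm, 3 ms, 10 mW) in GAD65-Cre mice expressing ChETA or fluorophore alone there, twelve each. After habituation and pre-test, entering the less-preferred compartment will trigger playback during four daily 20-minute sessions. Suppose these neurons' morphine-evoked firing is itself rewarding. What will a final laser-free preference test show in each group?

If that firing is rewarding, ChETA mice should learn to favour the playback compartment. ChETA can follow trains around 20 Hz, and four pairing sessions are a reasonable amount of conditioning.

Might any irregular stimulation produce the same preference? Light delivery and handling are shared with the fluorophore group, so they cannot explain a difference between groups. Nor is driving VTA GABA neurons generally rewarding, since sustained activation tends to inhibit dopamine neurons and cause avoidance. Even if other irregular trains were rewarding, that would not stop yours from working. A shuffled-train comparison would matter only for the further claim that the exact morphine-derived sequence is required.

The prediction stands. In the laser-free test, ChETA mice should spend more time in the paired, initially less-preferred compartment than they did at pre-test. Fluorophore-only mice should stay near baseline, perhaps drifting slightly towards an even split because you selected their less-preferred side. The increase from pre-test should be larger in the ChETA group, reflecting a learned place preference.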